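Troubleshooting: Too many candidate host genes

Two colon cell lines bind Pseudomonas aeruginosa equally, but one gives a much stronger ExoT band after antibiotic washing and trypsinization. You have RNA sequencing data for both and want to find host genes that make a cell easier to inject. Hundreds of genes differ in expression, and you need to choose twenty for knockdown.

A trypsin-resistant band arises from effector injected across the surface plus effector held or released by engulfed bacteria. Engulfment can differ severalfold at equal binding, so your knockdowns could end up identifying uptake genes.

Before choosing candidates, infect slides under the blot's conditions. Stain bacteria in one color before permeabilization and another afterward. Those lacking the first color are internal. Count both populations per cell, and compare each between-line ratio with the band ratio. If ExoT follows internal counts, reconsider the screen's premise. If uptake is similar, shortlisting for injection is reasonable.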